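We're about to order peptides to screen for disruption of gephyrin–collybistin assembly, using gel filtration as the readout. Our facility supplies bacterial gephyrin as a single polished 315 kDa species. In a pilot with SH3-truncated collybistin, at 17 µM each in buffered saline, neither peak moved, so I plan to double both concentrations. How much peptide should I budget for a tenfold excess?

Wait to order until you have a complex to disrupt. Your facility is supplying trimers, and truncating collybistin is insufficient to make those assemble stably, so doubling concentrations is a poor bet. Request the earlier gephyrin fractions, around 1.2 MDa. These assemble unaided and do best with brain lipids, which can also rescue your existing stock. Dissolve Folch fraction I in 1% dodecyl maltoside, mix lipid and proteins at 17 µM each, and run with 0.01% detergent. Once you see a void peak that requires both proteins, budget for 170 µM peptide per reaction.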